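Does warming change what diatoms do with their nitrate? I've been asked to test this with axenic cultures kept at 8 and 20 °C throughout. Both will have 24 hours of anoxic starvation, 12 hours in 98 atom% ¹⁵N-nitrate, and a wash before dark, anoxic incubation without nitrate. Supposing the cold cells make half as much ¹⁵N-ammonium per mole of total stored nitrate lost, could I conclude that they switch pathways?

The treatment begins before the labeling does, so it could change the starting material as well as its fate. Tracer mixes with whatever a pool still contains, and two pools with different remnants give different amounts of labeled product from exactly the same chemistry.

Cold cells might use less of their original nitrate during starvation, or take up less tracer afterward. I don't know that they do, but either could leave them richer in ¹⁴N. Their ammonium yield would then look low, and I'd be describing a difference in loading as a metabolic switch.

This schedule can leave a store only about half labeled, so a twofold contrast is within reach of the artifact. I need the ¹⁵N fraction separately at each temperature, from three or more washed time-zero samples, extracted by freezing and thawing and assayed for both labeled and total nitrate. Then I'll divide each apparent yield by its own fraction. Yields of 36% and 72%, with fractions of 0.4 and 0.8, would both be 90%. I'll propose a switch only if the corrected yields differ beyond their propagated errors.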